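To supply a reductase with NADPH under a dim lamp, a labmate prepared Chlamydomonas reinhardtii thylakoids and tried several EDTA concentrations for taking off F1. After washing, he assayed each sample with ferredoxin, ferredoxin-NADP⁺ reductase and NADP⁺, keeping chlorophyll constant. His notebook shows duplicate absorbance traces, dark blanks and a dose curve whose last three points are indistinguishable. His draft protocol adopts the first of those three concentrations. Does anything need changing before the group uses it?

Adopt the concentration he picked, and keep the protocol as drafted. Once extra EDTA brings no extra activity, the mildest treatment that reproducibly reaches the top rate is the sensible one.

The organism settles whether that ordinary reading is safe. Had he used a cyanobacterium under the same lamp, the chelator would have been removing light-harvesting phycobilisomes while it uncoupled the membranes. Those opposing effects can flatten a curve well below the attainable rate, and the remedy is to rebind purified phycobilisomes before judging the doses. Chlamydomonas is a green alga and makes none. It gathers light with chlorophyll proteins embedded in the thylakoid, so this source of error is absent and reconstitution would serve no purpose.

The remaining work is standard. He should take each initial A340 slope, subtract its dark blank, convert it with the NADPH extinction coefficient of 6.22 mM⁻¹ cm⁻¹, and report it per milligram of chlorophyll. Untreated membranes given a chemical uncoupler make a convenient reference when checking later batches.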